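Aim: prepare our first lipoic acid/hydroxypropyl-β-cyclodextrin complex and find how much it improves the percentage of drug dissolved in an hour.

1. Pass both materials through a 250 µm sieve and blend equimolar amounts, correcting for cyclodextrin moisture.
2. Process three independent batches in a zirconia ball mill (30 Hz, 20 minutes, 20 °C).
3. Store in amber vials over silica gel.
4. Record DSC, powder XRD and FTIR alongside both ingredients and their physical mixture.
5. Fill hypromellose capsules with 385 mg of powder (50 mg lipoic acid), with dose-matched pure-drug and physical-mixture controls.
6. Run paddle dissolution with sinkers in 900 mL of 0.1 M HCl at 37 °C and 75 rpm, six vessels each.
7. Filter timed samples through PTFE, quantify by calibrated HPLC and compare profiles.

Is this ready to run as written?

The quantities are consistent: 50 mg of lipoic acid is about 0.24 mmol, which needs roughly 335 mg of a typical hydroxypropyl-β-cyclodextrin. The dose gives only 56 µg/mL in the vessel, comfortably below the drug's likely solubility even in acid. The pure drug may therefore dissolve substantially within an hour, but a small improvement would still be a valid answer, and your timed samples will show earlier differences. Hypromellose shells can open slowly, but all three groups share that delay.

The milling step is more worrying. Lipoic acid melts at around 60 °C, or nearer 50 °C for a single enantiomer, and its strained disulfide ring readily opens and polymerises near melting. Twenty uninterrupted minutes at 30 Hz can warm a jar considerably, with hotter spots at impacts. Unless 20 °C means active cooling of the jar, it describes only the starting conditions. The cyclodextrin will dilute the drug and protect molecules once they are included, but much of the drug is still free early in milling. Amber vials and silica gel only help afterwards.

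Your characterisation could miss this damage. Loss of the melting peak and crystalline reflections is expected from complexation, but polymerisation can produce both too. FTIR is poor at detecting rearranged disulfides, especially with so much cyclodextrin present. You could then fill 385 mg assuming it contains 50 mg of intact drug, and misread missing monomer as poor dissolution. HPLC of the dissolution samples alone would not separate those explanations.

I would make two changes before running it. First, mill in short bursts with cooling pauses, checking that the jar stays below roughly 30 °C. Second, fully extract a portion of each batch and assay intact lipoic acid by HPLC against the unmilled mixture before filling capsules, rejecting batches with appreciable loss or gummy residue. I am confident that polymerisation is a real risk with this drug, though unsure how much your mill would cause. The rest can run as written.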